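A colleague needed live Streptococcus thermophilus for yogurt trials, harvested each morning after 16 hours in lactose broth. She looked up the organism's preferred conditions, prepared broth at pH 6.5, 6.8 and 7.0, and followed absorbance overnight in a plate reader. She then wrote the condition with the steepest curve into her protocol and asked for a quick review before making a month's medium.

These curves measure growth speed, whereas the trials need cells still alive after hours in accumulated acid. The range is also too narrow. In supplemented brain-heart infusion, Haemophilus influenzae grows readily from pH 9.0, and starting at 7.5 leaves only about a quarter as many viable cells at 18 hours. Whether this yogurt strain benefits similarly needs checking. Before making the medium, she should compare her chosen pH with 7.5, 8.5 and 9.0, using matched inocula on three days, and pick the highest 16-hour plate count.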